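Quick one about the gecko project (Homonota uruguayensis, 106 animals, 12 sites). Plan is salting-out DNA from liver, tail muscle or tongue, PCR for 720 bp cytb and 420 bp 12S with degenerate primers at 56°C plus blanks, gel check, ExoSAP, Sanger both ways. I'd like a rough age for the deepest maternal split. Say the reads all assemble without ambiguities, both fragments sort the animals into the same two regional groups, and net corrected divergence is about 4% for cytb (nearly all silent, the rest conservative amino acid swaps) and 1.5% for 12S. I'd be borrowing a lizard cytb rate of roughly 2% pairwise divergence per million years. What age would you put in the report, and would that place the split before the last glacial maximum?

Degenerate primers on total DNA can pick up nuclear copies of mitochondrial genes, and one of those could pose as a deep lineage. Your results make that very unlikely, though. Co-amplified copies usually give double peaks, and your reads are clean. The cytb changes are silent or conservative, and 12S has diverged much less, as expected of working mitochondrial genes. Most tellingly, two separate primer pairs recover the same regional groups. To fake that, both would have to amplify only the nuclear copy in exactly the same animals, from tissues where mitochondrial templates outnumber it by roughly hundreds to one. I'd treat the split as real.

Your rate is already pairwise, so the age is 4% divided by 2% per million years, or about 2 million years. Use 12S as support for the grouping, since the cytb rate doesn't apply to it.

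For the report, I'd write: "The deepest maternal split dates to roughly 2 million years ago (Early Pleistocene), assuming 2% pairwise cytb divergence per million years." Because the rate is borrowed, you could add that halving or doubling it gives about 1 to 4 million years.

And yes, that is comfortably before the last glacial maximum, about 21,000 years ago. The rate would have to be nearly a hundred times faster to make the split that young.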